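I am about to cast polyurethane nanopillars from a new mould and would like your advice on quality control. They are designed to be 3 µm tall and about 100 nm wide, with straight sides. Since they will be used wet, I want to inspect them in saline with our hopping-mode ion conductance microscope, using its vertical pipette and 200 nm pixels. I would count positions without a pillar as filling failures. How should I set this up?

First establish that your scan can see a good pillar. Bare, sharp porous silicon needles disappear under those settings, and your polymer might too. Scan a spare patch of known height vertically, ideally with pixels of 25 nm or less and the smallest stable current drop. Compare it with untouched neighbours by electron microscopy or tilted scanning. If pillars register at full height and stay intact, keep exactly those settings. Otherwise, tilt the pipette and hopping axis to about 33° above the substrate, hopping over 5.5 µm. Reject the mould only after a fresh patch, scanned tilted, also shows gaps.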